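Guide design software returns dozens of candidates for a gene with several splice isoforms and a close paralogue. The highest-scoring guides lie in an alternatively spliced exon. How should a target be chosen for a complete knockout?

Choose a coding exon shared by every relevant isoform, even if its guides score lower. An efficient cut in an alternatively spliced exon leaves the isoforms that skip it intact.

- Compare transcripts in Ensembl and check RNA-seq data from your cell type, including any alternative start sites.
- Aim within roughly the first 5 to 65% of the coding sequence, ideally in an essential domain so that in-frame edits also do damage. Avoid the region just after the start codon, where translation can restart downstream, and the last exon and final 55 bases of the penultimate exon, where stops escape nonsense-mediated decay.
- Prefer an exon whose length is not a multiple of three, so skipping it also shifts the frame.
- Align each candidate against the paralogue. Look for no matching PAM there, or at least three mismatches, including some in the 10 to 12 bases nearest the PAM.

Rank the remaining guides by score, test three, and take two forward independently. If no shared exon has a specific guide, delete a critical exon using two guides in the flanking introns, which usually differ more between paralogues.

Confirm every allele by sequencing with gene-specific primers, and sequence the corresponding paralogue site too. Then check for protein loss with an antibody that recognises all the isoforms but not the paralogue.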